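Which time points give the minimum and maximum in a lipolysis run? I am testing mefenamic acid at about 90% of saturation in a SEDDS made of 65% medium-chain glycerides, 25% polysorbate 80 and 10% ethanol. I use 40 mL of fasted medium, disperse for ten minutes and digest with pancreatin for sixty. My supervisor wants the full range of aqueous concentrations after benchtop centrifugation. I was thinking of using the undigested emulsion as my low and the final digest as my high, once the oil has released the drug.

Your undigested emulsion will probably be the high sample. A benchtop spin leaves fine droplets in the supernatant, and the assay counts everything they carry.

Simply reversing your labels won't do, though. The low point is likely to come in the first few minutes of digestion, when drug can separate into a dense oil plus some precipitate. It then partly comes back, sometimes enough that the final digest barely shows a loss. Digestion products may briefly overwhelm the medium's solubilising capacity, although that explanation is unconfirmed.

Here is how I would run it.

1. Do a pilot with your real loading and pancreatin activity if you can. Pull small aliquots during dispersion and 5, 10, 15, 30 and 60 minutes after enzyme. Add an earlier one if you need the exact minimum.
2. Take your high sample at the very end of dispersion.
3. Take your low sample wherever the pilot bottoms out. Without a pilot, use about 5 minutes after enzyme. Have lipase inhibitor waiting in the tube, because things change quickly at that stage.
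4. Give every tube the same spin, such as 15 minutes at 9,800 g and 37 °C. The oil sits just above the pellet, and picking it up will inflate your result.
5. Assay some unspun mixture too. Percent aqueous is 100 × aqueous concentration / total concentration, allowing for the enzyme and titrant you added.
6. Check that the high is close to the total and the low is well beneath it. If not, go back to the time course.

The pattern is documented for just one acid and its salts, so your pilot is worth the effort. Check again if you reformulate. A blend with around 60% surfactant may hardly dip, while a lipophilic salt at roughly 10% by weight or more can oil out before digestion begins.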